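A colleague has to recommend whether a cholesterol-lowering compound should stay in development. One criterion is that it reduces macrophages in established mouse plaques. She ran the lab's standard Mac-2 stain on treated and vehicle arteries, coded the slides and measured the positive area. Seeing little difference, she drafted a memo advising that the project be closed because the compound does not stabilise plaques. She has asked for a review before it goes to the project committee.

Hold the memo, because the criterion has not yet been tested. Mac-2 detects galectin-3, which many macrophages in advanced plaques lack. Statins and dietary cholesterol withdrawal increase the proportion that carry it. If this compound does likewise, it could clear macrophages while leaving the stained area flat. Coding the slides offers no protection against that.

Whether it does so is unknown, but spare sections can settle the matter. Label three to five per mouse for CD68, galectin-3 and nuclei, and assess each plaque in full. Judge the development criterion on CD68. Alongside it, tabulate each animal's double-positive count divided by its CD68-positive count.

If CD68 falls while that proportion rises, the original stain masked a reduction. If both are unchanged, with intervals narrow enough to exclude a useful effect, the compound has failed this criterion. Should the committee meet first, tell it that macrophage content is still undetermined.

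Remove the claim about stabilisation until collagen, smooth muscle and necrotic core have also been assessed.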